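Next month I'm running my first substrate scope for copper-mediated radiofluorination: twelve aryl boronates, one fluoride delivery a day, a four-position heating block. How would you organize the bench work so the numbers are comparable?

Run three substrates plus the same reference boronate in every heating. Four rounds cover all twelve, so three days gives independent triplicates.

1. Preweigh 10 µmol of each substrate to dissolve separately, and make fresh copper stock daily.
2. Dry one low-base fluoride batch each day, redissolve it and dispense equal volumes into identical vials, since equal activities would change the salt load.
3. Fix the addition order: stir fluoride with copper for 5 minutes at room temperature, then add boronate. This can raise conversion with [18F]TBAF in DMA/butanol, but check it on your reference first.
4. Keep volume, air headspace, temperature and time fixed, staggering starts by two minutes.
5. Shuffle rounds and block positions daily so stock aging doesn't masquerade as a substrate effect.
6. Quench identically, measure conversion by radio-TLC and count the emptied vials for wall losses.
7. Confirm each product once by HPLC coinjection, ordering the standards now.

Report mean and standard deviation, and repeat any round whose reference drifts more than about ten percentage points.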